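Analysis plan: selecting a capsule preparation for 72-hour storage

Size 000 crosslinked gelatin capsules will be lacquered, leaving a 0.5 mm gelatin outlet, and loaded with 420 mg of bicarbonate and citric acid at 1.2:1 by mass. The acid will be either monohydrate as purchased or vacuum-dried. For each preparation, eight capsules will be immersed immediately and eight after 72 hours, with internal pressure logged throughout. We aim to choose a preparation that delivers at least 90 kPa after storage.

The primary outcome will be absolute burst pressure after storage. Ranking by percentage retained could favor capsules that are stable but always too weak. Dried acid lacks water that promotes gas formation, and immersed gelatin appears to weaken during the resulting delay, so drying may cost more than half the pressure before storage even begins.

All groups will be assembled at 15–19% relative humidity. Stored capsules will be foil-sealed in that air and held at room temperature without desiccant.

We will first compare the fresh groups to isolate the cost of drying, then compare each stored group with 90 kPa. Because the weakening explanation is tentative, we will plot burst pressure against time to burst and look for a downward trend. We will also tabulate lag, slope and failure location. Clumping with wall holes will suggest premature reaction, while long lags with intact walls will suggest insufficient water.

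Undried acid will be selected if it meets the target. If timing drift makes drying necessary, we will retest with an enteric-covered body and outlet, allowing 30 minutes of pressurization in simulated gastric fluid.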